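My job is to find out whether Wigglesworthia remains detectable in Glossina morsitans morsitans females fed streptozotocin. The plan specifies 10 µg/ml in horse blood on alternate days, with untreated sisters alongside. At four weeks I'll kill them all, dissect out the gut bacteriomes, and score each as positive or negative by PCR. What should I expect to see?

I'll be examining a symbiont in a medicated host, which gives me pause, because a thriving bacterium can conceal an injured animal. At 2.5–20 µg/ml this drug withers tsetse ovaries, probably directly, and ends deposition after one cycle without lowering Wigglesworthia. Anyone wanting fertile mothers and Sodalis-free young needs continuous 0.5 µg/ml instead.

To mislead me, though, that damage would have to enter my measurement or my conclusion. My females may well become sterile, but I need no offspring and am making no claim about their health. The bacteriome belongs to the gut, and shrunken ovaries won't change whether its DNA gives a band.

I expect positives in both groups. I'll keep the dose at 10 µg/ml, dissect on schedule, and run the PCR with the usual controls.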